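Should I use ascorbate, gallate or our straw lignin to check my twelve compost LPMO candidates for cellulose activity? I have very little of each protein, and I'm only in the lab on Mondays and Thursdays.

Use ascorbate. It drives most LPMOs and gives a cleaner background than lignin.

- Preload each protein with equimolar copper sulfate for 30 minutes. Avoid excess, which promotes inactivation.
- Mix 100 µL reactions containing 1 µM enzyme and 0.2% phosphoric acid swollen cellulose in 50 mM Bis-Tris, pH 6.5. Add fresh ascorbate last, to 1 mM.
- Shake in 2 mL tubes at 30 °C from Monday to Thursday. The ascorbate will run out early, but that's fine for a yes/no screen.
- Filter and look for oxidized oligosaccharides by HPAEC-PAD or MALDI, alongside a known LPMO and controls lacking enzyme or ascorbate.

Retest negatives with 1 mM gallate, which lasts longer, and on beta-chitin if they're AA10s. Save the straw lignin for confirmed hits.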